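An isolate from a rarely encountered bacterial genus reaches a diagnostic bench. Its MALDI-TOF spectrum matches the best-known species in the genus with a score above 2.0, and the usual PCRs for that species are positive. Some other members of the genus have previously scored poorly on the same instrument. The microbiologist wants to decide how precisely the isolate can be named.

A spectrum arises from abundant proteins, many of them ribosomal, whose masses change slowly as lineages diverge. Software scores these peaks against stored entries and returns the best available match.

Distant relatives have accumulated many shifted peaks and score low. A sister species at around 90% genome identity may retain enough to pass. Low scores for the former therefore cannot show that the latter is excluded. If the sister has no entry, the familiar name wins unopposed. Primer sites in 16S also change slowly, so PCR can repeat the mistake.

It follows that you should inspect the library first and report only the genus when close relatives are missing. Naming the species takes faster-changing characters. Build a bootstrapped tree from concatenated *groEL*, *recA* and *gyrB*, and require placement among the type strain and confirmed isolates. If doubt remains, require two-way average nucleotide identity above 95–96%.

How often sisters pass is unknown, and results differ among laboratories. Challenge your library with the nearest sequence-confirmed relative, and trust routine species calls once it separates.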